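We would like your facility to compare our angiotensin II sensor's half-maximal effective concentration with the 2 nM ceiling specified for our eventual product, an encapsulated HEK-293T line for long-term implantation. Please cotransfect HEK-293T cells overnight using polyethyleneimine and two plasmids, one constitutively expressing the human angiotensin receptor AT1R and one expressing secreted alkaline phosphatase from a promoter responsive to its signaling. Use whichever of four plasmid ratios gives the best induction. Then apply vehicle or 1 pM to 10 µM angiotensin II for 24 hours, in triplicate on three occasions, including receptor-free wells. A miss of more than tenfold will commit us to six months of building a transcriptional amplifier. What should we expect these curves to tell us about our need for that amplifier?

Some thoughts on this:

Angiotensin II binds AT1R at around a nanomolar, so a 2 nM EC50 is plausible, and your trigger for building the amplifier is anything above 20 nM. What matters is whether this experiment could cross that line when the eventual product would not.

Polyethyleneimine stresses cells, and the promoter may respond to endogenous signaling. Vehicle and receptor-free wells will expose that background, which should mainly affect the height of the curve. I can set it aside.

The culture also contains peptidases, particularly if serum is present. With an illustrative four-hour half-life, average exposure over 24 hours would be about a quarter of the nominal dose. That could shift the curve severalfold, although it is unlikely to explain a tenfold miss alone.

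Transient delivery worries me more, because it also sets the copy number in each cell. Some cells receive a heavy reporter load that leaks, while others express too little receptor to respond sensitively. EC50 depends on receptor reserve: with more well-coupled receptors, lower occupancy produces half-maximal output. Selecting the ratio with the best induction does not necessarily optimize this, since abundant AT1R can raise the baseline and reduce fold induction while improving sensitivity. Repeating the experiment three times will reproduce that same bias.

A long-term implant will need stably integrated cells, probably a selected clone. Its receptor density, reporter dosage and chromatin setting will differ from this mixed population, and screening lets you choose the sensitive extreme. That could plausibly move the EC50 tenfold or more without any amplifier. An amplifier, meanwhile, may simply increase both background and maximum output.

I expect receptor-dependent curves that establish function, with a real risk of an EC50 above 20 nM that overstates your problem. I cannot predict the value closely, but I am fairly confident that a miss would not establish a need for the amplifier. Run the transfections, then make the six-month commitment depend on the EC50 of stable clones screened for sensitivity.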